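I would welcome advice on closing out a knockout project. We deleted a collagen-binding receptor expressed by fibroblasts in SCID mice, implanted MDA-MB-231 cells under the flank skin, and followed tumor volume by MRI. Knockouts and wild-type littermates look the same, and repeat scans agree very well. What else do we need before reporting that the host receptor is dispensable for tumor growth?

You need to test the mammary fat pad. MRI measures the flank tumor precisely, but it cannot tell you what the receptor does in different surrounding tissue. Loss of a stromal gene, such as integrin α11, can slow fat pad growth without a detectable subcutaneous effect. Evidence for that pattern is thin, so check it directly for your receptor. Retain the flank too, because other host effects, including strain background, can show only there.

Set up four groups by randomizing female littermates of each genotype to flank or fourth fat pad. Match age, cell preparation and dose, and avoid Matrigel if the cells engraft without it. Size the groups from a pilot at both sites.

Scan for four weeks, making the main comparison near day 21, before large tumors become necrotic. Analyze log volume with genotype, site, time and their interactions, plus a random mouse effect. Test genotype by site directly, then report both knockout-to-wild-type ratios with confidence intervals.

At present, you can report only no detectable effect on flank tumor size at your dose and time.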